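Purification rarely taxes all constituents equally, so proportions in the product can differ from those in the source.

Soil minerals separated in a dense salt solution are often rinsed afterwards. Organic carbon escapes in the rinses, more from some soils than others, which distorts both totals and comparisons between sites.

Serum stripped of protein with acetonitrile can give weaker metabolite signals than serum acidified first. Compounds attached to proteins are probably discarded with them. As with soil, the analyst sees only what stayed.

**Worked case**

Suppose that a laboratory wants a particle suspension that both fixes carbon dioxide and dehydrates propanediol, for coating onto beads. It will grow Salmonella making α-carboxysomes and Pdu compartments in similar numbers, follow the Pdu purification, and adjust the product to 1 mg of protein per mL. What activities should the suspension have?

The plan asks one recovery route to preserve a mixture, though any route favours whatever suits its conditions. Carboxysomes here take the place of the lost carbon and metabolites, by a mechanism still unknown. Expect diol dehydratase activity without detectable Rubisco, and thus beads that can't do half their job.

It is a particular fact about this pair that similar diameters and shared shell proteins don't ensure co-purification: the carboxysome procedure is just as selective in reverse. Divide the culture before lysis and apply each established protocol, unaltered, to one portion. Assay both enzymes in both products, and only then combine them in the proportions that the beads require.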